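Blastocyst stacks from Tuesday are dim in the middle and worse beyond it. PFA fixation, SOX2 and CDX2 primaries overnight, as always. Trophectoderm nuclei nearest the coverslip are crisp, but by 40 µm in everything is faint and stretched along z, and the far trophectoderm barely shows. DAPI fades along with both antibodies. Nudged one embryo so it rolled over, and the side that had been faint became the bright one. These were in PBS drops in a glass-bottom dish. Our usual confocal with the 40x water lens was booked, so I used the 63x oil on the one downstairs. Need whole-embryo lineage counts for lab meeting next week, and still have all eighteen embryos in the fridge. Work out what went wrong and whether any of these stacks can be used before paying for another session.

This is spherical aberration from imaging into PBS with an oil lens. The refractive index mismatch dims and stretches the image increasingly with depth. DAPI fading too, and the bright side switching when the embryo rolled, show that the staining is fine.

Tuesday's stacks won't give whole-embryo counts. They can illustrate staining near the coverslip, but rescaling or brightening can't recover missing nuclei, and partial counts will be biased by ICM position.

The embryos should still be good:

1. Keep them dark at 4°C, protected from drying, and book the 40x water lens this week.
2. Image in PBS drops under oil on #1.5 glass, setting the correction collar if there is one.
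3. Use a 1 Airy unit pinhole and 1 to 2 µm steps, increasing laser power with depth if needed. Roll the ICM towards the coverslip.
4. Check that far-side DAPI nuclei are separable in the first embryo before collecting the rest.

If that lens is unavailable, a water or silicone objective elsewhere is next best, and a 20x dry lens around NA 0.8 is often adequate for counting. If oil is the only option, step two embryos gradually into a high-index mountant with spacers, and check for collapse and sufficient working distance before committing the others.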